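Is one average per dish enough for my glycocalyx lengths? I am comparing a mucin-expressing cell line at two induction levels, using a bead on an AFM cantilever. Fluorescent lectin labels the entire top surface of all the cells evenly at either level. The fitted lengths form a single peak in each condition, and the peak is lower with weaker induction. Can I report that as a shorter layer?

A quick average can mistake missing coat for shorter coat when the probe also hits bare areas, as it does on excised endothelium. Those areas yield artificial short lengths and high moduli, so they need separating first. Your lectin labeling shows complete coverage at both levels, however, and the single peaks agree. Go ahead and take the geometric mean length for each dish, compare independent dishes, and report a shorter layer if the difference holds. Forcing these curves into two clusters would only divide one population arbitrarily.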